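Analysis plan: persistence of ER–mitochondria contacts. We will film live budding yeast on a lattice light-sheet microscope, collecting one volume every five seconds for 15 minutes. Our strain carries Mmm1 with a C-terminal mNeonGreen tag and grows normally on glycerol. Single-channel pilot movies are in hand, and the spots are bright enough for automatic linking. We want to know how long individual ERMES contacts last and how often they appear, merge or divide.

The reporter will be changed before the main acquisition. In about a quarter of cells, C-terminally tagged Mmm1 forms foci that lie away from mitochondria and lack detectable ERMES partners. Because Mmm1 is anchored in the ER, it can cluster without a mitochondrion nearby. Healthy growth and plausible average counts do not exclude this, and faster imaging would simply track the wrong objects more precisely.

1. We will tag Mdm34 at its C terminus at the endogenous locus and add a red mitochondrial matrix marker.
2. Both channels will cover the whole cell at 0.2–0.3 µm spacing.
3. Association will be scored in individual slices throughout each track. Adjacency will qualify, since ERMES sits on the mitochondrial surface. Foci positive for two subunits in a calibration strain will define the distance cutoff.
4. Any further Mmm1 movies will include the matrix marker and, ideally, a second subunit. We will retain only associated foci and report the fractions of foci excluded and cells affected. Pilot tracks will be labelled "Mmm1 foci", however bright or durable they are.
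5. Linking will allow for movement with mitochondria at roughly 0.4 µm per minute. A new focus must last one minute. Fusion or fission requires one minute in each state and confirmation within one plane.
6. Foci can be expected to outlast the recording, so track durations will be reported as lower bounds on lifetime.
7. We expect five or six foci per cell in glucose, or about nine in ethanol–glycerol. Lower counts will prompt checks of mitochondrial shape, focus intensity and protein abundance before any claim of tether loss.

These benchmarks rest on limited evidence in W303, so we will measure stray Mmm1 foci in our own background. Colocalization will support a contact without proving bridging or lipid transfer, and other tethers will go undetected.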